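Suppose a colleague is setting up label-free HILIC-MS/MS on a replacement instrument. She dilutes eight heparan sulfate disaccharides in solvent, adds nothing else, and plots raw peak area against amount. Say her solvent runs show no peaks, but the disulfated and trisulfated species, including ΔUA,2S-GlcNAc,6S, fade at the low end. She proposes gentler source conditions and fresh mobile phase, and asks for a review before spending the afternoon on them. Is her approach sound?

Most analysts would start with the source and the mobile phase, and here that is sensible. Sulfated disaccharides can shed sulfate in the source or spread their signal across adducts, leaving less in the monitored transition.

A different first step would be needed if she were spiking a structural analogue into each vial. In such assays ΔUA,2S-GlcNAc,6S can become unmeasurable before even the trisulfated species, with background from the spike the likely explanation. One would then compare solvent with a blank holding only the spike before tuning anything. Her dilutions contain only analytes and solvent, so there is no spike to contribute signal or suppress it. The empty solvent runs also give no sign of carry-over or contamination.

She should inspect full scans for desulfated ions and sodium adducts, then change one condition at a time and reinject the same dilute mixture. If the response falls disproportionately on dilution, she should also test another vial material for adsorption. Her diagnosis is reasonable, and she should proceed with the tuning.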